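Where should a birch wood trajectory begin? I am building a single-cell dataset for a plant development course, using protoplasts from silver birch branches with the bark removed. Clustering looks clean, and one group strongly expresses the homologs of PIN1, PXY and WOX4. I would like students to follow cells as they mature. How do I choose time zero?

Most people would pick that group and check a couple of genes in situ. Yet debarked wood retains few initials, and rays can express those markers right next to the cambium, making an endpoint pass for the source.

Get full expression profiles of microdissected rays, vessels and fibers instead. Find the clusters that match each by both correlation and shared upregulated genes. Make those terminal, then seek origins among the rest.

The evidence is from poplar and not every lab agrees, so see which profile your birch group resembles before teaching it.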